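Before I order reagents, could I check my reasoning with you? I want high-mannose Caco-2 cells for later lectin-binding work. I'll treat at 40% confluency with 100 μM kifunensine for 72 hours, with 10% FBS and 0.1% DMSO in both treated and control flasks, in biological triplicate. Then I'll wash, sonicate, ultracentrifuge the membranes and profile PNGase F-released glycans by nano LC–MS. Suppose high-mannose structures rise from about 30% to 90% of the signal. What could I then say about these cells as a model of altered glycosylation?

The shift you describe fits kifunensine's mechanism. It blocks class I α-mannosidases, so newly made N-glycans stay mainly as Man9 and Man8, and 72 hours of growth and turnover should replace much of the earlier pool. Your matched DMSO control accounts for the solvent.

One thing to consider is whether treatment also changes which membrane proteins are present. Mannose trimming contributes to ER quality control, so some proteins may change in abundance or trafficking. However, explaining a rise from 30% to 90% that way would require wholesale replacement of the membrane glycoproteins. Kifunensine leaves glycan attachment and calnexin-assisted folding intact, and most glycoproteins still reach the surface carrying untrimmed glycans. The likeliest reading is broadly the same proteins with different glycans. You would only need to check an individual protein's level if you later attributed an effect to it.

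Your pellet also includes ER and Golgi membranes, so 90% isn't a direct measurement of the surface. Still, internal glycans would have to accumulate roughly twentyfold to give that result while everything else stayed constant, which is implausible. Surface proteins pass through the same blocked pathway and should shift strongly too.

You could therefore say that these cells are a good model of predominantly high-mannose N-glycosylation, with those structures rising from about 30% to 90% of the membrane N-glycan signal at the expense of complex and hybrid forms. That is a relative measure, and it doesn't describe O-glycans or glycolipids, which kifunensine doesn't directly target. I would order the reagents and do the lectin work at the same growth stage and treatment time, since the effect fades after washout. Expect stronger binding of concanavalin A to intact cells and weaker binding of complex-glycan lectins such as PHA-L.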